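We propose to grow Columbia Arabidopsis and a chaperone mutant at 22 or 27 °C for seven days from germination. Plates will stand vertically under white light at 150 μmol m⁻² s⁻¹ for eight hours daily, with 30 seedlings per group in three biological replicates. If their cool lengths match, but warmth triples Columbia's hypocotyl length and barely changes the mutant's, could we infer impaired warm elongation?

I paused over the strong illumination, since a fixed condition acting on the measured trait can swamp the variable of interest. With long days or continuous light, brightness like this leaves even wild type nearly unresponsive when warmed from germination. Such assays need an intensity near 10, or four cool days before warming at 100.

Your plants, though, get sixteen-hour nights. In short days, wild type can respond strongly in bright light from the outset, and the tripling you suppose would confirm that it does in your cabinets. Proceed as written. That outcome would support impaired warm-induced elongation in the mutant under these conditions.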